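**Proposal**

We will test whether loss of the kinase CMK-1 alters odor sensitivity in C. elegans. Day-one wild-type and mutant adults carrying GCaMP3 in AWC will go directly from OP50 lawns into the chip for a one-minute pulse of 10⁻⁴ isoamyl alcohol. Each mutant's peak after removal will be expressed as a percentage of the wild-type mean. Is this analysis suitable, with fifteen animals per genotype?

**Review**

The analysis treats the control as a fixed reference, although it is sampled after just one kind of prior treatment. What an organism has lately lived on can govern its performance afterwards. Diatoms raised with a little rich broth give more colonies when bacteria later deliver DNA to them, even at equal cell numbers, perhaps because the nutrients change their physiology.

Your reference animals will have been eating moments earlier. In that state the wild-type removal response can be effectively off, for reasons unknown, while mutants lacking CMK-1 respond whether fed or starved. You could be dividing by noise, and reporting lost control by feeding state as greatly heightened sensitivity. More replicates would not help.

Since laboratories disagree about this effect, please establish it here. Pilot wild type at 0, 15, 30, 60 and 120 minutes off food, with different animals at each, and take the earliest dependable interval. Then run both genotypes fed and starved, matching time from lawn to stimulus. Fifteen in each of the four groups is reasonable. Replace the percentages with individual ΔF/F₀ peaks and group means, plotted beside buffer-only switches.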